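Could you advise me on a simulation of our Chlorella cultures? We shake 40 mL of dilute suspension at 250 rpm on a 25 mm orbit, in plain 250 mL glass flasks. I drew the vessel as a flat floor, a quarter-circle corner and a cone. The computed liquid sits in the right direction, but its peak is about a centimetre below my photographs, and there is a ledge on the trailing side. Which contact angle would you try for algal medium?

Redraw the corner so that it runs tangentially into the cone. Your quarter circle ends vertically while the cone leans inward, leaving a kink that the glass does not have.

Measure the widest inner radius R, the corner radius r and the cone's angle α from vertical. Sweep the arc through 90° + α, and begin the cone at height r(1 + sin α) and radius R − r(1 − cos α).

The wall will move by less than a millimetre, which looks harmless in a volume calculation. Under your conditions, however, the kink can cost up to about 15 mm across the crest and tail, probably by disturbing the liquid that crosses it. See whether your ledge lies at the old junction height, as that points strongly to geometry.

Keep your contact angle, since modest changes to it or to surface tension do little. You need not resolve the thin wall film either. Rerun with the same settings, then compare leading edge, crest and tail individually. Expect most of the gap to close, leaving the peak no more than about 3 mm low.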